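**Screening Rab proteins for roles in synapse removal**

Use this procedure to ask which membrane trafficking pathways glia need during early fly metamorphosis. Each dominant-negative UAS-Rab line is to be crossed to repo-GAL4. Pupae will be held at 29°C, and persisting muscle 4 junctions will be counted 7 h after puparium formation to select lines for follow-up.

Screens usually compare each cross with its undriven UAS line, but here that can make inactive constructs look like hits. Half or more of these junctions persist with repo-GAL4 alone.

1. Cross repo-GAL4 to the background strain in the opening batch, because every candidate inherits this driver.
2. Keep the UAS-only controls, since they reveal effects of the insertions themselves.
3. Treat all genotypes identically and score several pupae each blind, so that the counts are comparable.
4. Shortlist lines only for persistence clearly beyond the driver-only level, because that baseline can supply most of an apparent hit.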